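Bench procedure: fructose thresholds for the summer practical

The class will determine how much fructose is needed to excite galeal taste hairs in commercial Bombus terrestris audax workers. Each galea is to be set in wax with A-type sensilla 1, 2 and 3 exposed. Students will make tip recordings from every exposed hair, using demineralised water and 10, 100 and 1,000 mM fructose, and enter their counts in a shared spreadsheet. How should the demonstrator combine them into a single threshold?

1. Include every recorded hair. Pooling causes trouble when it brings in sensilla 4–6, which fire more to plain water, with spikes that in practice cannot be sorted from the main sugar neuron's. This mount exposes only the quieter sensilla 1–3, so nothing needs removing.
2. Fit the usual mixed model with bee as a random effect, because several counts come from each animal.
3. Compare each fructose concentration with water, since activation means firing above the solvent response. Enter the lowest that significantly exceeds it (post hoc p<0.05) as the class threshold.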